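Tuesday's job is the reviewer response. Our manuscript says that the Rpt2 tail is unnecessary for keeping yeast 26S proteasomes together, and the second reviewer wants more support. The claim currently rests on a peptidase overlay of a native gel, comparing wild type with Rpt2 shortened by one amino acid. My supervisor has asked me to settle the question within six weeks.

More replicates won't help, because the allele itself is inadequate. I could stress its proteasomes with Nas6, which dissociates weakened particles, and still see nothing. That small truncation sensitizes Rpt3 and Rpt5, whereas Rpt2 needs its entire HbYX motif removed before a response emerges. So my first task is the three-residue deletion. I needn't worry about killing the strain or running short of 26S.

Then I'll compare both alleles with wild type, using extracts containing 1 mM ATP and 5 mM magnesium chloride. Each gets 0, 0.1 and 1 µM Nas6, with 10 µM in reserve because Rpt2's effect is the smallest of the three. ATPγS belongs only in a preincubation control, where it should protect the particles.

The overlay mixes up gating and assembly, so I'll immunoblot native gels for core and regulatory particle. If treatment reduces doubly capped complexes and increases free regulatory particle in the new strain, our claim must change. These gels are qualitative, so I'll seek support from high-temperature growth under Nas6 overexpression. Even a negative wouldn't let us claim normal docking.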